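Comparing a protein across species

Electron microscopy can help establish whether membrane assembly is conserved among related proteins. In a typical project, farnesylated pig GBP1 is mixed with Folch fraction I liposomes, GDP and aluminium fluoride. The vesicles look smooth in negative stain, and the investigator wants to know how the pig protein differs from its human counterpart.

Bare vesicles can reflect the lipid chosen rather than the protein. Human GBP1 itself largely bypasses Folch, assembling into separate discs and stacks even with added phosphatidylserine or PI(4,5)P2. It does bind brain polar lipid extract and Folch supplemented with 25% cholesterol.

Compare both species on those two membranes, on plain Folch and without lipid. Search between vesicles, and recognise coating only where a fringe coincides with increased protein-to-membrane FRET. Verify the human pattern in this series, since findings conflict between laboratories, and do not presume that the pig protein shares it.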